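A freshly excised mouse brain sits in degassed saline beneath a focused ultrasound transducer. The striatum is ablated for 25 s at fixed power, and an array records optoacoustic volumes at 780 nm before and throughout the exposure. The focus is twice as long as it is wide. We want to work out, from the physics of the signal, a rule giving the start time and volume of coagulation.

Identify the lesion by where the heating curve breaks off during sonication. The reason follows from S ∝ ΓμΦ, with Grüneisen parameter Γ, absorption μ and fluence Φ. Dividing by the baseline median B, and assuming steady absorption, gives

(S − B)/B = (Γ/Γ₀)(Φ/Φ₀) − 1.

In intact tissue, Φ stays near Φ₀ while Γ follows temperature. Constant heating opposed by conduction then yields approximately A(1 − exp(−t/τ)).

Coagulation increases scattering and probably lowers Φ. Once Φ falls proportionally faster than Γ rises, the signal turns downward. The core can finish below its surroundings, so ranking voxels by gain misleads.

Heating roughly follows the focal shape. Therefore, after discarding voxels that fall from the outset, average in 0.25–0.5 mm shells of r = √(x² + y² + (z/2)²), with z along the beam. The innermost downturn gives probable onset. Fit sonication frames only, and flag shells with an interrupted, above-noise rise and R² < 0.95. The outermost flagged shell's two radii give a coarse range for V = (8/3)πr³.

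Findings elsewhere are mixed, so test the downturn and cutoff against stained sections.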